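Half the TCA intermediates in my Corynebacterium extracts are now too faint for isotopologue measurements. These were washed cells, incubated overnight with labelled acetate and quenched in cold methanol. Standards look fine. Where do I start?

Start by checking whether any acetate is left at harvest. A dense suspension can finish it within hours, and TCA pools shrink once cells starve. With good standards, I'd consider three causes, in this order:

- If the acetate is gone, add 10 to 20 mM at the same enrichment 30 to 60 minutes before sampling, or shorten the incubation to 2 to 4 hours. Check pH too, since acetate consumption raises it.
- Corynebacterium leaks metabolites into cold methanol. If you discard that liquid, switch to fast filtration and put the filter straight into 40:40:20 acetonitrile, methanol and water at -20 °C.
- Carried-over salts can suppress LC-MS signals or spoil GC derivatisation. Rinse the filter for a few seconds with an isotonic volatile buffer at culture temperature.

One overnight suspension will separate these. Re-feed half, then harvest both halves by both methods, keeping the quench supernatant. Recovery after feeding points to starvation, while better signals after filtration point to leakage. Spike one finished extract with standards to check suppression.

If the peaks are still faint, use three to five times more biomass, or read glutamate and aspartate as proxies for 2-oxoglutarate and oxaloacetate. Bear in mind that re-fed cells report on recovery, so feed continuously if you need sustained overnight metabolism.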